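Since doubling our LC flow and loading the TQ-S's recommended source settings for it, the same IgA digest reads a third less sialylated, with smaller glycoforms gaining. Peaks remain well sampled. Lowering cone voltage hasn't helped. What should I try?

Try lowering the desolvation temperature and gas flow first. The recommended settings for higher flow raise both, which can strip sialic acids and other outer sugars from glycopeptides. This probably happens during spraying and drying, so lowering cone voltage may do nothing.

For a quick check, overlay the traces, widening the windows if necessary. Extra signal from smaller glycoforms exactly beneath the sialylated peaks indicates fragmentation after the column. Coeluting IgA hinge glycoforms can hide this, so pick a resolved pair and track fragment area divided by fragment plus parent area.

Keep the new flow and vary temperature, gas and capillary voltage (a weaker influence) together in a small factorial design, since they can interact. Step down by 50 to 100 °C, exploring roughly 250 to 450 °C and letting the source settle each time. Try gas between your old and new values, and capillary around 3 kV. Restore the source block temperature too if it changed. Watch absolute areas as well as percentages, and choose settings where fragmentation is minimal and sialylation plateaus with a stable spray.

If gentler settings don't help, the new conditions may have shifted charge states or adducts away from your chosen precursors. Monitor the neighbouring charge states, then switch or sum transitions as needed.

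Finally, run that digest with the old flow and settings. If it still reads low, prepare a fresh one, as it may have degraded in storage. If it recovers and tuning can't match it, keep the lower flow or split after the column.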